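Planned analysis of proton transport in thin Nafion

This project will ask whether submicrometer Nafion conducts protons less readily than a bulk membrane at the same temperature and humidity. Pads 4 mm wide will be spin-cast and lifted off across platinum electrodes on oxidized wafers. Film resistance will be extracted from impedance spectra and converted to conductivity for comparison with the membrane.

Conductivity will be calculated as σ = L/(Rwt), where L is the electrode gap, R the film resistance, w the pad width and t its thickness. A torn pad can raise R and mimic poor conduction, so the comparison depends first on patterning.

The liftoff mask will be AZ 4620, 15–20 µm thick. Choosing 1–2 µm merely because it clears the dry film would forgo the help that very thick resist gives in patterning Nafion. That benefit has been noticed in practice but not carefully measured, so we will verify our own pads.

Before viewing any spectra, we will confirm that the resist held its shape through coating and that each pad is complete and isolated after stripping. Torn, missing and bridged pads will be tallied and excluded. For the remainder, we will use measured dimensions and compare chip averages with the membrane value.

If thick resist needs considerable setup or cannot resolve our layout, we will first coat test pieces with about 2, 7 and 15–20 µm resist identically, accepting a thinner option that performs equally well. Otherwise, every wafer will receive 15–20 µm.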